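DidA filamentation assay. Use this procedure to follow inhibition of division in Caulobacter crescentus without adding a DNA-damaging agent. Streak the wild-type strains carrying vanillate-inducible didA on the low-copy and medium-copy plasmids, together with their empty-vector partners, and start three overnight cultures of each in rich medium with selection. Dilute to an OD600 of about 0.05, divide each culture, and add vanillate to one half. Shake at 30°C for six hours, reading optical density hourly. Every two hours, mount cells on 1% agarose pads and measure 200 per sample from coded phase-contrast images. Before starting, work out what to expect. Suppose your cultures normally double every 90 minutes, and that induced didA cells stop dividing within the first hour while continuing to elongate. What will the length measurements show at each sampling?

Caulobacter grows by lengthening at nearly constant width, and division normally keeps the population's mean length steady. DidA blocks division while growth continues, so each doubling of mass becomes roughly a doubling of length. With a 90-minute doubling time and arrest between zero and one hour, estimate the fold increase as 2 raised to the number of doublings since arrest.

Starting from a mean of roughly 2.5 µm, expect induced didA cells to be about 1.5–2.5 times longer at two hours (4–6 µm), 4–6 times longer at four hours (10–16 µm), and 10–16 times longer at six hours (25–40 µm). These are rough estimates, and individual lengths will vary widely because cells begin at different stages of the cycle.

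Could the cultures run out of growth before the last sample? Four doublings take an OD600 of 0.05 to about 0.8, around late exponential phase in rich medium. Any slowing would come near the end and merely trim the final lengths, leaving the cells unmistakably filamentous.

Empty-vector cells, with or without vanillate, should remain about 2–3 µm long throughout. Uninduced didA cells should look similar, although leaky expression may lengthen a few on the medium-copy plasmid. If both plasmids stop division within the first hour, their induced cultures will follow much the same course. Plot the length distributions for each replicate, and expect a progressive shift that is already clear at two hours.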